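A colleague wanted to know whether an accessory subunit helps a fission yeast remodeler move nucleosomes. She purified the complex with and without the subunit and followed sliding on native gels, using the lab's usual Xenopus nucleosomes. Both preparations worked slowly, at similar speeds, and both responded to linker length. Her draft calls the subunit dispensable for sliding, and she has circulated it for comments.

The conclusion holds only for frog nucleosomes so far. Fungal and vertebrate histones differ, and a mismatched substrate may rarely let an enzyme reach the activated state in which a subunit could matter. For budding yeast INO80, the mismatch costs a factor of several dozen in speed while leaving linker sensing intact. Her linker control therefore does not validate the substrate. That precedent is a single enzyme, so hers needs its own test.

She should reconstitute fission yeast histones on the same DNA and rerun both complexes on both substrates, with saturating enzyme in excess over nucleosomes. Temperature and ATP must be identical throughout, and low enough to resolve the fastest reaction. Each curve is fitted to y = p + (y0 − p)exp(−kt), with y0 and p the initial and final fractions shifted, and the rate constants k are compared. Any frog histone kept for convenience needs checking against a fully matched batch. The subunit should be judged by its effect on the fission yeast substrate.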